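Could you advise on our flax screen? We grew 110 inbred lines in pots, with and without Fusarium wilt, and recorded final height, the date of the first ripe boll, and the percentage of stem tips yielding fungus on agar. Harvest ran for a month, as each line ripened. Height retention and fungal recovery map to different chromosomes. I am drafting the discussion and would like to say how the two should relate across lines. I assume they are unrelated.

Each of your scores accumulates while a plant develops, so ripening speed can influence both height loss and fungal spread. Traits with separate loci can therefore correlate. In Arabidopsis with Verticillium, slow families can be more stunted yet less colonised, so the healthiest-looking tend to carry more fungus, with r around 0.3. That evidence is narrow, so establish the direction in flax yourself.

For each line, take days to ripening in uninoculated pots as D, since infection can shift timing. Let H be mean inoculated height divided by mean control height, and C be fungal recovery.

Before writing "unrelated", calculate r(H,D) × r(C,D). This is the correlation expected through development alone, and two negative terms make it positive. Compare it with your observed r(H,C), then calculate the partial correlation:

[r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)].

Bootstrap lines for an interval. A value near zero means timing could account for the association, without proving cause. Repeat in another season, and keep scoring both traits.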